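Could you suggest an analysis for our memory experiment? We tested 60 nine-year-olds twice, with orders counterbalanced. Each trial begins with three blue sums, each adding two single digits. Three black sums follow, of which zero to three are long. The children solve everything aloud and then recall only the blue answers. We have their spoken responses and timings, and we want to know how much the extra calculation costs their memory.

You can compare recall directly across the numbers of long black sums.

The thing I look for in these tasks is whether the remembered answers themselves come from sums of different lengths. Children retain multi-step answers less well, and when a fixed mix is rearranged, those answers tend to get the shorter delays, concealing forgetting. All your blue answers come from a single addition, so their source is alike in every condition. There is no own-length cost to estimate.

Here is the plan.

1. Mark recall against the blue answers each child actually spoke, including miscalculated ones.
2. Plot accuracy against the number of long black sums, separately for each blue position and session.
3. If the patterns agree, fit a logistic regression with a child intercept, categorical position, session and number of long black sums.
4. For a loss per second, replace that count with the measured solution time following each blue answer.

Report the slope as forgetting due to later processing. Longer calculations add interference as well as time, so it does not isolate decay.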